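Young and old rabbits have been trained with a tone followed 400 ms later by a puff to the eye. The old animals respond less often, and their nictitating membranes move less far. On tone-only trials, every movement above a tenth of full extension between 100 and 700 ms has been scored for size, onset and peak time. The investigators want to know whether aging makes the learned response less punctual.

These records arise from two sources: learned movements locked to the tone, and small spontaneous ones occurring at any moment. Let their mean latencies be T and R, and let f be the spontaneous share of detections. Then

`observed mean = (1 − f)T + fR = T + f(R − T)`.

Evenly scattered movements give R = 400 ms here. Supposing f = 0.25, a true 200 ms onset reads as 250 ms. Peaks near 400 ms barely shift, but their spread grows. Fewer learned responses mean a larger f, so raw averages can differ by age even when T is identical.

We cannot label each movement's source, but size carries information about it. At a given amplitude, the two ages should have more similar values of f. Therefore put each trial's amplitude, without centering within rabbit or age, into the primary onset and peak models:

`latency ~ age + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)`.

Graph amplitude against latency to verify the scattered small movements and overlapping sizes, using a spline if the trend curves. Since aging might change size and timing jointly, present the unadjusted estimate alongside.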